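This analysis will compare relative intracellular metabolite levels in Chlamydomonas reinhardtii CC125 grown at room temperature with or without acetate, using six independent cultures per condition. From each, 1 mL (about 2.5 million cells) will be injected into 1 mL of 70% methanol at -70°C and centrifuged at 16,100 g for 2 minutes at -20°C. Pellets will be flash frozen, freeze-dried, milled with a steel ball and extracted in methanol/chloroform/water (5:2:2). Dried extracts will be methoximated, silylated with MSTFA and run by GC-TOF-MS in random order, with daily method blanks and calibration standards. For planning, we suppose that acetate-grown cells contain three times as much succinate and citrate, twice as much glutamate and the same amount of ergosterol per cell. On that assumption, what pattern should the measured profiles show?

Each peak reports how much of a derivatized compound reaches the detector, so the question is whether anything between culture and detector treats the two conditions differently.

Leakage during quenching is the first possibility, since succinate, citrate and glutamate could leave with the supernatant while ergosterol stays in the membranes. However, CC125 has an intact wall, and the cells spend only minutes in about 35% methanol, well below zero, with no wash. That is a mild quench, and losing the same fraction in both conditions would preserve the ratios anyway. To erase a threefold difference, acetate-grown cells would have to retain only a third as much of their pool as the controls do, and nothing here suggests that.

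We should also ask whether the peaks could rise if the cells had not changed at all. The unwashed pellet carries some medium, but acetate does not turn into any of these compounds during derivatization, and the cold largely stops its metabolism. Excreted acids would give identical peaks, but a residue of roughly 10 to 20 µL holds at most 1% of the extracellular pool. That pool would need to be tens of times the cellular one to matter. With unchanged cells, I would therefore expect ratios near one.

Finally, some glutamate cyclizes to pyroglutamate during derivatization and injection. With identical handling and randomized runs, that fraction should be similar in both groups, adding scatter without hiding a doubling.

The profiles should show about threefold higher succinate and citrate, about twofold higher glutamate and essentially unchanged ergosterol in acetate-grown cells, or log2 differences near 1.6, 1.6, 1 and 0. Normalize to the actual cell counts, since your assumption is per cell, and compare each compound with itself across conditions, because response factors differ between compounds.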